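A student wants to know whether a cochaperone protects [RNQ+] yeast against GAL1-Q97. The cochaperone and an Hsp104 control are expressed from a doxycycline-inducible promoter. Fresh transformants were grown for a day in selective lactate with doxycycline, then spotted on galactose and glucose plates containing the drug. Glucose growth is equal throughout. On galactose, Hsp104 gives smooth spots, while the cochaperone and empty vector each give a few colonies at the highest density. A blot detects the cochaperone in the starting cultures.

Growth in a spot depends on how many deposited cells are protected when polyQ becomes harmful. That in turn depends on what the candidate can do and how long it has had to do it. If both genes use GAL promoters, they start together, and aggregation within hours may leave even a good suppressor with only scattered survivors. That is the circumstance in which an overnight galactose preculture helps.

Here the two start times differ. Doxycycline switched the cochaperone on a day before the cells met galactose, and the blot shows that the protein was present. Its poor growth cannot be attributed to simultaneous induction, so ordinary direct spotting answers the question.

The plates can be read in the usual order. Equal glucose spots establish comparable loading. Inhibited vector spots establish toxicity, and smooth Hsp104 spots establish that rescue is detectable. Finally, compare the last dilution showing growth for the cochaperone and vector across independent transformants. Since they match, the few colonies are background. The student should report no detectable suppression under these conditions.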